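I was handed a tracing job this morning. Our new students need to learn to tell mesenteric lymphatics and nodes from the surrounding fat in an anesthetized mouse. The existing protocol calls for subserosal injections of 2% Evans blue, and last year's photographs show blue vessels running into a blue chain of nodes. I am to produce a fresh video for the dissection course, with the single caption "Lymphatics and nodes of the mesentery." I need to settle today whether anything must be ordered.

My first thought is whether the dye's spread matters. At 2%, Evans blue and Chicago blue travel along the gut, lymphatics and nodes, which misleads anyone trying to match a short segment to its own node. For that job I would want 10 µl of Chinese calligraphy ink, which stays local and drains in seconds. India ink or graphite would just leave a spot.

But this video only shows students what lymphatics and nodes look like. Its caption makes no claim about which segment feeds which node, so dye reaching several nodes cannot produce a wrong answer. It simply gives them more to see. Evans blue suits the job, and I have nothing to order.

I will follow the existing protocol. I will lay out the mesentery with the nodes visible, keep it moist and start the camera. Then I will slide a fine needle in flat, bevel up, and check that a small pocket rises under the serosa. I will keep filming for several minutes while the vessels and nodes turn blue.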